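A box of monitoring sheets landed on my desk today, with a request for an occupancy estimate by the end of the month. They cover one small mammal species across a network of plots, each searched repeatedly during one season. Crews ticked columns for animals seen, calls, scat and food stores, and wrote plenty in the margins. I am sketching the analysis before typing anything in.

The margins show that identical ticks hide different evidence. Scat still bound by mucus can establish current presence, while other scat may be old, and a caller may be beyond the boundary. Trusting every tick would probably exaggerate occupancy.

I will therefore classify each observation as certain or ambiguous by fixed rules. Each sign gets two probabilities in my occupancy model: p for being recorded in occupied plots and f for empty ones. Certain observations get f = 0, pinning their plots as occupied and making both rates estimable, provided I have enough.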